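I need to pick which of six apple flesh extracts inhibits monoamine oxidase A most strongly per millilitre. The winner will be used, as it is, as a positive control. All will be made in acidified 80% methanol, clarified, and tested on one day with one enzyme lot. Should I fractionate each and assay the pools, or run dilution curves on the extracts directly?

Variation between enzyme batches need not concern me, since there is only one lot.

A direct curve lumps all inhibitors together, which misleads whenever the total is ascribed to just one. Sugar-chain engineers overestimate their product that way when they count all lost lectin binding as conversion, although other chains also fail to bind. My extracts may well contain thaumatin-like protein, apple's 33 kDa Coomassie band, and that fraction inhibits this enzyme. A claim about polyphenols would require separating it.

My question, though, concerns each extract as it will be used. Any inhibition from protein properly belongs in its score. I will run the direct curves with matched blanks and choose by whole-extract activity per millilitre.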